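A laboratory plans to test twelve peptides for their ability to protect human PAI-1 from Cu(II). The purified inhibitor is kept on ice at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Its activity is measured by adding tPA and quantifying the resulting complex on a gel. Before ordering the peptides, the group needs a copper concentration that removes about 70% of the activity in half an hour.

The copper dose must be found at a lower salt concentration than the one used for storage. Ammonium sulfate slows the spontaneous conversion of PAI-1 to its latent form, which makes it tempting to use throughout, but it also suppresses inactivation by copper. Halving activity in 30 minutes at 37 °C takes roughly 150 µM total copper in 100 mM ammonium sulfate and more than 1000 µM in 250 mM. A titration in storage buffer may therefore never reach the target.

Keep the stock cold in high salt until the last moment. Prepare CuSO₄ solutions in 17 mM MOPS at five-thirds of the intended final concentrations, covering zero and 5–1000 µM final. Copper can lower the pH by 0.2 units, so adjust these beforehand to give pH 7.4 at 37 °C. Start each reaction by mixing 20 µL of stock with 30 µL of copper solution. This gives 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate.

After exactly 30 minutes at 37 °C, add equimolar tPA and separate the products by non-reducing SDS-PAGE. Subtract background from each complex band and divide by the corresponding value for a copper-free sample incubated alongside. That control itself loses about a quarter of its activity, so fresh protein is the wrong reference.

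Plot the fraction against log copper concentration and interpolate at 0.30, expecting a dose above 150 µM. Keep the timing fixed, because the fraction is approximately exp[−(k − k₀)t], where k and k₀ are the inactivation rates with and without copper.

The quoted midpoints rest on limited evidence, so run the pilot in both buffers and verify that dilution restores sensitivity. If the curve is flat, check the final salt before raising the copper. Finally, confirm the dose after the full cold hold, at the screening protein concentration, counting any salt the peptides bring.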